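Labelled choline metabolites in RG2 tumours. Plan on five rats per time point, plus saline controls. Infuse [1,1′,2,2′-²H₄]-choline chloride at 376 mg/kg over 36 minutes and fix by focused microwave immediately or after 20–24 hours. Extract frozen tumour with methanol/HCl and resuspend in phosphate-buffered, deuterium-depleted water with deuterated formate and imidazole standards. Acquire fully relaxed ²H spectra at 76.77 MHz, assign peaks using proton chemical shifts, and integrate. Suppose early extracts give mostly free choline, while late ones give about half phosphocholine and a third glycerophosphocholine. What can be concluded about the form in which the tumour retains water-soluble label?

Let's start with whether we can tell these compounds apart. The oxygen-bearing methylenes lie near 4.05 ppm for choline, 4.16 for phosphocholine and 4.31 for glycerophosphocholine. At 76.77 MHz, the gaps are about 8 and 12 Hz, against roughly 1–3 Hz linewidths for small molecules in a well-shimmed extract. Deuterium scales down the couplings, and isotope shifts are small and similar across the three. We should therefore resolve them, and since each carries four deuterons, fully relaxed integrals give molar proportions.

Could something else supply the signal? Our dose is about 2.6 mmol/kg, plausibly leaving labelled pools of a few tenths of a millimolar or more. Natural deuterium at about 0.016% in millimolar metabolites contributes only around micromolar signal, which the saline controls will check. Tissue water holds roughly 15 mM deuterium, but drying and resuspension in depleted water remove most of it, and the remainder resonates separately near 4.8 ppm. Labelled betaine, near 3.9 ppm, is also distinguishable.

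Next, could preparation create the pattern? Microwave fixation stops enzymes within seconds, whereas the redistribution has hours to develop. Acid can hydrolyse glycerophosphocholine or deacylate phosphatidylcholine, but both are slow in a brief, cold, dilute-acid extraction. It cannot phosphorylate free choline, and substantial survival of glycerophosphocholine argues against extensive hydrolysis. The time course also makes sense: the infusion can deliver choline faster than the kinase handles it, while a day allows clearance, phosphorylation and turnover through phosphatidylcholine.

We can conclude that water-soluble label is mainly free choline immediately after infusion, including some in blood and extracellular fluid, but by 20–24 hours is retained mainly as phosphocholine and glycerophosphocholine, together about five-sixths of the measured metabolite label. That supports uptake and metabolic trapping, with the glycerophosphocholine consistent with membrane lipid turnover. These fractions describe the soluble pool, so they do not tell us how much label remains in lipids.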